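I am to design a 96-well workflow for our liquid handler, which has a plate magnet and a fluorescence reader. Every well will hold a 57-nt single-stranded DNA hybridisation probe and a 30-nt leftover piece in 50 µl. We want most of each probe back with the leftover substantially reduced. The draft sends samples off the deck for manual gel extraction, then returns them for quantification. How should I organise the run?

I should first find an isopropanol concentration that puts the probe on SPRI beads and leaves the 30-mer dissolved. That would keep everything on the deck. The robot's stock bead cleanup won't resolve anything this short, but at 7.5% PEG, half capture takes about 39% isopropanol near my probe's length and 53% for the leftover. I'll start between them at 44%.

With beads in 20% PEG and an isopropanol fraction f, total volume is sample volume divided by (0.625 − f). Beads make up 0.375 of that total, and isopropanol makes up f. Each well therefore gets 101 µl of beads and 119 µl of isopropanol, so I need deep wells. The robot will mix, collect, wash and elute.

Capture changes steeply with concentration, so I'll verify alcohol dispensing and limit evaporation. My starting figures apply to 100 ng in water on SPRIselect and might move under our conditions. I'll run each oligo alone at 41%, 44% and 47% and read eluates against inputs. If the lowest setting that returns enough probe also clears enough leftover, I'll program it and delete the gel step.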